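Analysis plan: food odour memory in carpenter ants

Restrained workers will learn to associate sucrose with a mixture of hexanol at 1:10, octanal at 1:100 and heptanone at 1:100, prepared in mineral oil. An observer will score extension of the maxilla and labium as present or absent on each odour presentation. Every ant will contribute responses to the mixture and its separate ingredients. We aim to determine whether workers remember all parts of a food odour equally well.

Primary comparison. Our conclusion will rest on responses to all ingredients at 1:1000, a tenth of the lowest training concentration. Concentrated odours can elicit mouthpart extension even when poorly remembered, and a binary score cannot register anything beyond yes. Testing only at training strengths, even matched across odorants, could therefore make unequal memories look alike. The full series will be 1:1000, 1:100 and 1:10.

Preliminary checks. Separate ants must learn and discriminate every odorant at the lowest level, ruling out failure to smell it. The proposed range has limited support, from honeybees and hexane dilutions, so we will pilot it with ants and oil. We will extend it downward if all ingredients match the mixture and insert an intermediate level if responding collapses. The primary dilution will then be fixed.

Data collection. At least 30 ants per mixture will receive three rewarded trials at ten-minute intervals and one the next morning, provided the pilot supports this schedule. Additional groups will learn mixtures dominated by octanal or heptanone, or containing equal proportions. Unrewarded tests will ascend in concentration, with random odorant order at each level. Mixture trials with 0.5–1 second of sucrose will separate the tests to limit extinction while preserving appetite.

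Statistics. We will include ants that continue responding to the mixture and state how many were removed. Cochran's Q will be followed by McNemar comparisons of each test stimulus with the mixture, using 0.05/k, or 0.0056 for nine comparisons. All response proportions will be tabulated, and nonsignificance will not be treated as equivalence.

Interpretation. An ingredient that retains its response at the primary dilution while others decline will be considered better learnt within that mixture. An advantage that tracks dominance across groups will implicate training concentration. Comparisons between dilutions will remain descriptive, since separating concentration from accumulated training would require independent groups.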